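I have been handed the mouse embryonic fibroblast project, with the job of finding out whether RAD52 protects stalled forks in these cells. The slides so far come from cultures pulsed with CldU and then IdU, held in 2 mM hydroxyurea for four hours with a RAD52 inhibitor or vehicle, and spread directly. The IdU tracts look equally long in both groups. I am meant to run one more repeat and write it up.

What would I see if only one nascent strand were degraded? Its labelled partner in the reversed arm would still stain at full length, so these slides cannot establish protection. I need to remove that survivor.

I will permeabilise the cells, incubate with 20 U/mL S1 nuclease or buffer alone for 30 minutes at 37°C, and then spread, running everything with and without 50 µM mirin during the stall. Shortening against matched vehicle controls that requires S1 and is rescued by mirin would support hidden MRE11-dependent degradation. The precedent is thin, so I must establish the effect size myself.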